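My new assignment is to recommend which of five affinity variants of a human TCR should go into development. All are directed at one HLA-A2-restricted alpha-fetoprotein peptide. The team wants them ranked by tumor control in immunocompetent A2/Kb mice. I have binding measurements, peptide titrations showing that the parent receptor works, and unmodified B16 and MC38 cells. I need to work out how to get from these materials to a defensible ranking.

The ranking depends on tumors that these receptors can see. Adding whole antigen and A2/Kb leaves me relying on mouse processing, which may not deliver the peptide. A single-chain trimer bypasses that, but the familiar versions, with mouse β2m plus Y84A or a disulfide trap, can be wholly inactive in this chimera. All five candidates might tie with the untreated group.

My build will therefore begin with the human β2m leader and, immediately after it, the epitope. Next come a 15-residue glycine-serine linker free of cysteine, mature human β2m and a 20-residue glycine-serine linker. Last comes anchored A2/Kb, whose mouse α3 engages mouse CD8, retaining Y84 and carrying H74L by mature numbering. H74L is reported to stabilize peptide binding, but human β2m or native Y84 could be what really matters. With evidence this thin, I have to qualify the model myself.

1. I will make an otherwise identical irrelevant-epitope construct and put each version into both tumor lines.
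2. I will test every T-cell product on pulsed cells with untethered heavy chain, pretreating targets with IFN-γ if HLA is low. That distinguishes a bad receptor from a bad construct.
3. I will check surface display with an antibody to human β2m.
4. I will pilot killing and cytokine assays on both trimers, including neat supernatant so that dilution cannot hide a faint response.
5. Should recognition fail, I will vary the β2m species separately from the groove residues and let specific responses decide.
6. I will add a barely binding TCR in each line. If it responds strongly, excess antigen may be flattering poor receptors, making that line unsuitable for ranking.
7. I will compare modified and parental tumor growth in the transgenics, since human β2m need not provoke rejection.

Only then will I compare the variants at equal T-cell doses. My recommendation will state that the winner still needs testing against human cells that process the antigen naturally.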